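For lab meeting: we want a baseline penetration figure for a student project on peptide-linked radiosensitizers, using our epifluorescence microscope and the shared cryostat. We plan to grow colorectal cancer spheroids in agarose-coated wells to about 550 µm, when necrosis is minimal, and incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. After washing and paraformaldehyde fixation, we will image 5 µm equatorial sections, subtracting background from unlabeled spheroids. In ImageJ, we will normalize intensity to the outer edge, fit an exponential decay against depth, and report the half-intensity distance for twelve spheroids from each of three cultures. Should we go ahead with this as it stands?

I want a distance that describes how far the peptide gets, so I need section brightness to track access. The imaging seems adequate for that. Cutting 5 µm sections avoids the depth attenuation of whole spheroids, unlabeled controls cover autofluorescence, and equatorial cuts give true radial distances. Minimal necrosis limits nonspecific trapping in debris, and three cultures are enough for a baseline.

Could the peptide simply fail to get in? For a molecule of a few kilodaltons, even a hindered diffusion coefficient of 10 µm²/s gives a characteristic time of about two hours over a 275 µm radius. Binding will slow that, but 24 hours could well allow it to reach the center.

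That makes what holds it there important. pHLIP inserts into membranes when its acidic residues become protonated, and washing preferentially removes uninserted peptide. A 550 µm spheroid accumulates acid internally even without necrosis, while its rim sits in medium near pH 7.4. I would therefore be measuring delivery multiplied by a retention efficiency that rises with depth. The outer edge, my normalization reference, is where insertion is least favored.

The profile could easily be flat or brighter toward the core, in which case there is no half-intensity distance to report. Even if it falls, increasing retention would distort the slope, so a tidy exponential would not establish a transport length. More spheroids would only make that ambiguous number more precise.

I would not run the analysis as planned, because there is a substantial risk that acidity-driven accumulation dominates the profile and makes the fit meaningless. I will keep the labeling and sectioning, but report the full background-subtracted radial profile and core-to-rim ratio, described as pHLIP retention at 24 hours. Before processing all 36 spheroids, I will section a few from the first culture to see the shape and set an exposure that does not saturate a bright core.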